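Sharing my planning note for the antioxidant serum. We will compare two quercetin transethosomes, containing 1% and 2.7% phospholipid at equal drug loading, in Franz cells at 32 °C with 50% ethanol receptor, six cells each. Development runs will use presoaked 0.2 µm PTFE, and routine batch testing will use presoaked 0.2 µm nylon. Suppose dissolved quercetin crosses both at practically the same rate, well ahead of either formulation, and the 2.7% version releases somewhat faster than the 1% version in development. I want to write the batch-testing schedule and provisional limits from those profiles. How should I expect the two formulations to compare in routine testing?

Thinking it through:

The development profiles can only set limits for nylon if changing the membrane leaves each formulation's behaviour alone. My first concern is quercetin binding to nylon, since polyamides take up polyphenols. But dissolved quercetin crosses both membranes equally and quickly, so binding and simple diffusional resistance look small. The receptor and temperature are shared, which gives me little reason to blame either for a difference.

That control contains no vesicles, though, and phospholipid is the very thing being varied. At equal drug loading, more lipid should hold more quercetin in bilayers, lower the free concentration and slow release. Yet the 2.7% version is faster on PTFE. That could reflect a real difference in vesicle structure, but it makes me suspect the membrane is contributing.

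PTFE is hydrophobic, and phospholipid can adsorb and spread on it, potentially improving wetting and carrying quercetin into the pores. The richer formulation would benefit most. Presoaking reduces wetting differences, but does not prevent that contact. Nylon is already hydrophilic, so extra lipid should offer little such advantage. Transport through its liquid-filled pores should depend more on free drug, while vesicles deposited on the surface could add resistance. Both effects would count against the 2.7% version, and neither would show up with a quercetin solution. Its lead is only modest, so it would not take much to erase it.

I therefore expect the gap to shrink on nylon and quite possibly reverse, with the 1% formulation releasing faster. I am only moderately confident about reversal, but much surer that the solution control cannot justify transferring the limits. I would run both formulations on nylon now, six cells each, and write the sampling schedule and provisional limits from those profiles.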